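**Coupling azasulfurylglycine tripeptides on resin**

In a routine coupling, a tripeptide acid with an unsubstituted central azasulfurylglycine (NH-NH-SO2) can deliver mainly its N-terminal residue to a resin-bound amine, leaving most of the product two residues short. Deletion also consumes the amine, so judge success by LC-MS rather than a Kaiser test.

The failure depends on the sulfonyl-bound hydrazide nitrogen being unsubstituted. Its deprotonation may start the deletion. Alternatively, the fragment may cyclize while contaminating N-terminal amino acid couples instead. In general, an acidic NH within ring-closing reach of an activated carboxyl group risks cyclization.

Evidence for deletion is thin, covering an Fmoc fragment with flanking alanine and D-phenylalanine on lysine-loaded Rink amide resin. Other neighbors or activation conditions may change the outcome, but protect similar fragments by default, because an extra step costs less than a lost building block.

Start from the tripeptide tert-butyl ester with N-terminal Alloc. Protect the nitrogen using Fmoc-OSu (1.3 equivalents) and sodium carbonate (1.5 equivalents) in aqueous dioxane for 1 hour at 0 °C, then 18 hours at room temperature. Allow for two columns and losing about a third of the material. Cleave the ester with 1:1 TFA/dichloromethane for 1.5 hours. Couple using the acid, diisopropylcarbodiimide and HOBt (1.25 equivalents each) in DMF for 18 hours, then cap. This incorporates the fragment intact. Avoid allyl and phenylsulfonylethyl protecting groups, which can resist removal.

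One workable way to add a side chain is then to remove Fmoc with 20% piperidine, twice for 30 minutes, and alkylate the DMF-swollen resin with 40% aqueous tetraethylammonium hydroxide and an arylmethyl bromide (3 equivalents each) for 18 hours. Expect half to three-quarters monoalkylation, usually with some dialkylation. Remove Alloc with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents), twice for 2 hours, and wash with 0.5% sodium diethyldithiocarbamate before elongation.

If you already have the unprotected acid, confirm that it contains no protected N-terminal amino acid as an impurity. Couple it to 5–10 mg of resin, cleave and analyze by LC-MS. Proceed unprotected only if intact product forms in good conversion.

Direct coupling with ordinary N-terminal Fmoc is right when the nitrogen already bears its side chain. For a single target or scale-up, installing that side chain in solution is a workable route. For several analogs from one precursor, protect the nitrogen, couple, and alkylate on resin.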